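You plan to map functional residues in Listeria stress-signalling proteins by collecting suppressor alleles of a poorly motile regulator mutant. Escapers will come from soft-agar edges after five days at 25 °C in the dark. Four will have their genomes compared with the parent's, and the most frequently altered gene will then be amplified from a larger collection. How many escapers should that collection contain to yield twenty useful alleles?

Model answer. No number is meaningful until the target is secure, and the target is being chosen by popularity in a contest that normal cells could also get better at. Such contests enrich broadly helpful mutations alongside those that correct a defect. If the former share one gene and the latter are divided among several, the wrong gene comes first.

Reaching the edge favours faster spreading as well as corrected stress signalling. The pilot could thus nominate a motor gene such as fliM, and the collection would deliver twenty alleles that might say nothing about signalling.

Even a hit in all four pilot genomes may represent adaptation to soft agar, which can select mutations in motile wild type within days. Add the wild-type parent and two independent wild-type edge isolates, matching medium, temperature, darkness and duration. Remove parental variants and compare by gene, since substitutions may differ. Set shared genes aside as probable assay adaptations, and choose targets from the pathway on which the mutant-specific changes converge. Confirm a representative allele by rebuilding it in the unselected mutant. Then divide twenty by the fraction of escapers with informative alleles in those targets, treating the answer as a rough minimum because some alleles will repeat.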